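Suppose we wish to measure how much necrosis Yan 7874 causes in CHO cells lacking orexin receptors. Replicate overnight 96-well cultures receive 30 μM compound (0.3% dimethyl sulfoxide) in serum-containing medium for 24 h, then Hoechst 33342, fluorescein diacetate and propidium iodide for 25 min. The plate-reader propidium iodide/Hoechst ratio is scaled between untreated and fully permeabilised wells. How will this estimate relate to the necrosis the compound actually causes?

Hoechst stains all nuclei, while propidium iodide enters only cells with damaged membranes, so their ratio tracks the necrotic fraction and allows for differences in cell number. The untreated baseline lacks solvent, so any killing by dimethyl sulfoxide would be credited to the compound. However, CHO cells in serum tolerate 0.3% well for a day, and appreciable killing generally takes several times that concentration. The solvent's contribution should be lost in ordinary well-to-well scatter. The scaled ratio should therefore be a fair estimate of the necrosis Yan 7874 causes by 24 h, with a value of 0.4 meaning that roughly 40% of otherwise viable cells have lost membrane integrity.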